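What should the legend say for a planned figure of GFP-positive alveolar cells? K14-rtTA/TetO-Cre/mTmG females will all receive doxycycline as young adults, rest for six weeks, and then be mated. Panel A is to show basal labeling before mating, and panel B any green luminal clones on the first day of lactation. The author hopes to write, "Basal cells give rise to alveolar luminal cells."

The wording follows from the ways a cell in panel B can become green.

1. GFP means that Cre recombined the reporter in that cell or an ancestor. It carries no record of the date.

2. A green luminal clone can therefore descend from a basal cell marked during the pulse, a luminal cell marked during the pulse, or a cell that recombined independently of the pulse. Only the first route supports the proposed sentence.

3. A thorough check just after dosing addresses the second route. Neither panel A nor the six-week rest excludes the third. This genotype carries small luminal clones at lactation without ever receiving doxycycline, apparently from leaky K14 promoter activity in pregnancy.

4. Mice that never get the drug have only the third route available, so they measure it. Take several with all three transgenes through the same number of pregnancies and collect them on lactation day 1.

5. For each mouse, calculate r = labeled luminal clones / epithelial area examined. Note whether each clone has green basal neighbors. The drug-independent clones lack them, a pattern that favors recombination within the luminal lineage.

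6. If background adds about equally to both groups, then D = mean r in induced mice − mean r in never-induced mice estimates the excess due to induction. Use this as a provisional correction, with an interval based on variation among mice.

7. If D is near zero, the legend should read, "Luminal clones occur at similar rates with and without doxycycline, suggesting background recombination." If D is clearly positive, the hoped-for sentence becomes justified once luminal labeling during the pulse is excluded and independent tracing agrees.

As every mouse in the present plan is dosed, D cannot be calculated. Add never-induced mothers as panel C, and until they are scored, write, "GFP-positive luminal cells of undetermined origin in alveoli on lactation day 1."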